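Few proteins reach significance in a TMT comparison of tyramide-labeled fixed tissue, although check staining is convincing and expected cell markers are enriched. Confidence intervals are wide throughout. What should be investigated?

The likeliest problem is too much replicate variation for the sample size, since staining and markers suggest the targeting worked. I'd check these in order:

- Tissue input or extraction may vary. Compare channel totals and biotin dot blots, then standardize heating and protein input.
- Donor or batch effects may dominate. Color a PCA by labeling day, fixation and TMT set, then include relevant factors and pairing in limma.
- A channel may be poorly tagged. Search with TMT as a variable modification, and relabel retained peptides if efficiency is below about 95%.
- Reporter signals may be weak. If scatter is concentrated at low intensity, filter weak spectra or load more.

If these pass, use the observed variance to plan more biological replicates. Include any set aside unmounted after ABC and Deep Space Black staining, since they remain usable after hot SDS lysis, and check that they cluster with their groups. Wide intervals leave real differences possible.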